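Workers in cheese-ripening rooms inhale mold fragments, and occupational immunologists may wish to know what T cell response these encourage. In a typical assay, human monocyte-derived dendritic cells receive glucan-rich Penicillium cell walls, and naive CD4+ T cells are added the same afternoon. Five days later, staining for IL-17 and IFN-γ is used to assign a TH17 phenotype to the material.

The interval between these two additions can determine the answer. Dendritic cells sensing glucan through dectin-1 must make integrin β8 before releasing active TGF-β, a process that occupies much of a day. Because TGF-β limits IFN-γ co-production, a same-day assay may show most TH17 cells making IFN-γ when later mixing would leave only a minority. The subsequent days of culture do not correct this.

A sound design therefore compares 3 h and 48 h priming for every donor, alongside untreated cells. It also includes short-primed co-cultures supplied with active TGF-β1 at 20 ng/ml. All are cultured at 1:1 for five days and restimulated. Total IL-17+ frequency is reported together with this ratio:

Co-producer fraction = IL-17+ IFN-γ+ cells ÷ all IL-17+ cells.

When extended priming and added TGF-β1 both reduce the ratio, the same-day phenotype is best attributed to premature mixing. Evidence for these intervals is narrow and comes from other fungal stimuli, so work on molds requires its own reporter-cell time course of active TGF-β. Conclusions should always name the interval used.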